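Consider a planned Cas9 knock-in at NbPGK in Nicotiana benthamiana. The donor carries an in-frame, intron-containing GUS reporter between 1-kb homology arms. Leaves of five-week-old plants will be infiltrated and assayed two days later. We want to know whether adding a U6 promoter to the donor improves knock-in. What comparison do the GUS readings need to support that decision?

Start from what produces the signal. Correct insertion puts GUS in frame with the target gene, so a donor's reading reflects delivery, cutting and the efficiency of repair from that donor:

S ≈ k × e

Here k collects delivery, cutting and expression, and e is knock-in efficiency. Using the same Cas9 and guide vector and infiltration conditions holds k roughly constant. Dividing by the promoterless reading, S₀, then cancels it:

R = S / S₀ ≈ e / e₀

The obvious experiment builds one U6 donor and calls its R the effect of the promoter. That assumes e is independent of placement, which is false in these leaves. Left-end U6 gives no detectable gain, so R(left) is about 1, while R(right) is about 4. Measuring the first tells you nothing about the second. The quantity needed for choosing a donor is therefore:

R(best) = max[R(left), R(right)]

Build promoterless, forward left-U6 and reverse right-U6 donors. Pool three leaves per plant and calculate both ratios in three independent experiments. Expect the right-end ratio to be larger, and take that donor into regeneration.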